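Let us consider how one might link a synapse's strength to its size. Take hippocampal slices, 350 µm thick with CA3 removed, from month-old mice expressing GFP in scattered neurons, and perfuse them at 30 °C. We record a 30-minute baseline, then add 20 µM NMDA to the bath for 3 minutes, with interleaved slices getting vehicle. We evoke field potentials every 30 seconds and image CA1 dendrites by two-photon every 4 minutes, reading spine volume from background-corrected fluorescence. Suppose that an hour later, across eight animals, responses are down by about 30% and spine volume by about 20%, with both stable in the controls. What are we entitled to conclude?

I picture myself as one of these CA1 neurons. I have been cut from my CA3 partners, but their axons still release glutamate when stimulated, and one pulse every 30 seconds changes little. Then NMDA arrives. For three minutes, plus washout, I depolarize and take in sodium, calcium and water. My field response collapses, my dendrites may swell and my cytoplasm acidifies. Meanwhile, calcium activates phosphatases that promote AMPA receptor removal and actin disassembly. Over the next ten to twenty minutes, roughly, my pumps restore my gradients.

Could I merely look smaller because acid dims my GFP? With a pKa near 6, typical enhanced GFP would need my pH to stay around 6.5 to lose a fifth of its brightness. I might approach that briefly, but hardly an hour after washout if I am healthy. I would distrust the earliest images and trust the late plateau, especially if my shaft brightness has recovered. Bleaching should affect my vehicle-treated counterparts too, and they are stable.

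Could I be dying instead? Losing enough cells would lower the field response, but this short, modest exposure is normally survivable. Serious injury would show as persistent beading and deteriorating responses, which the repeated images and recordings would reveal. At one hour, I am most likely a recovered cell with weakened synapses.

Back at the microscope, I conclude that brief NMDA exposure produces both long-term depression and lasting spine shrinkage, by about 30% and 20% respectively. Strength and size fall together on average. I cannot say that shrinkage causes the depression, or that the spines that shrank most weakened most, because the field potential pools many unseen synapses and calcium could drive two separable pathways. That stronger link would require measuring responses at individual imaged spines, or blocking one change and seeing whether the other survives.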